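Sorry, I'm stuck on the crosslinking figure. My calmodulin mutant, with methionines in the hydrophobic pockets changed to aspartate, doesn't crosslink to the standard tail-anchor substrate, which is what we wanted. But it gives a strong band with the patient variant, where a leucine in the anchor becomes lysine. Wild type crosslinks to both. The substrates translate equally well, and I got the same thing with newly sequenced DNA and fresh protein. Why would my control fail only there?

My best bet is that you've made a charge-complementary pair, with the new aspartates binding the patient variant's lysine. Charging a hydrophobic pocket can change which substrates it accepts without abolishing binding. That needs testing for your calmodulin, and there are two explanations worth separating.

1. The mutant really binds the variant. Aspartates disfavour a purely hydrophobic anchor but can accommodate a positive charge, and calmodulin already likes basic amphipathic helices. The fix is a control with those methionines changed to serine or glutamine, checked against both substrates.

2. The lysine supplies a crosslinking site. If you use an amine-reactive reagent such as DSS or BS3, it could capture weak binding that goes undetected with the standard anchor. The same applies to EDC, which joins lysines directly to carboxylates. The fix is different chemistry, such as a photocrosslinker at the same position in both anchors.

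The quickest test is to put arginine and glutamate at the patient position and run all four substrates against both calmodulins. Arginine keeps the charge but is essentially unreactive with these reagents, so a mutant band with arginine but not glutamate supports charge pairing. A band only with lysine points to chemistry. If both give bands, the less hydrophobic anchor may simply stay soluble and available for longer.

Before concluding that the variant binds outside the pockets, reverse their charge by changing the same methionines to arginine. If that protein folds but loses the variant, it supports charge-sensitive pocket binding. Retention with both charges suggests another binding mode.

If the results are ambiguous, compare binding by native pulldown without crosslinker. For the figure, include wild type with excess EGTA, which should provide an independent negative control.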